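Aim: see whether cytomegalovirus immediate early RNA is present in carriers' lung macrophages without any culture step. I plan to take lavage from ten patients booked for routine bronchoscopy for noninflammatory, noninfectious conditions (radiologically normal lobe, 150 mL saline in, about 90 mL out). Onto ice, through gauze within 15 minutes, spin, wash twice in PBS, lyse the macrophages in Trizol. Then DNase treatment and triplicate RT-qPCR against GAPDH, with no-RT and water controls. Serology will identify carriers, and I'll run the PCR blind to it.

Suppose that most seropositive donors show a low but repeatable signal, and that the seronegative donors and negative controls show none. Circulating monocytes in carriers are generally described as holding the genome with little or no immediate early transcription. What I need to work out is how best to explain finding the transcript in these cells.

The transcript's history begins in the donor. Bronchoscopy patients could have unrecognised inflammation, which can stimulate the viral immediate early promoter. To explain the finding, however, it would have to affect most carriers despite noninflammatory indications and radiologically normal lobes. It might raise the signal in an individual, but is an unlikely general explanation.

Lavage then collects free airspace cells, gauze removes mucus, and washing discards most extracellular material. Prompt chilling and lysis without culture leave little opportunity for new transcription, while cell loss or RNA decay would reduce the signal. None of these steps purifies macrophages, so some lymphocytes, neutrophils and epithelial cells will reach the Trizol. A rare infected cell of another type could contribute, but macrophages normally make up roughly 85–90% of such samples and belong to the lineage known to carry the virus. They remain the likeliest source, and a cytospin would document the composition.

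After extraction, residual viral DNA could imitate RNA specifically in carriers. It would have to survive DNase and repeatedly amplify only in reverse-transcribed reactions, which makes it implausible. The negative seronegative samples likewise argue against contamination or amplification of a host transcript.

The best explanation is that immediate early transcription reactivates in vivo with myeloid differentiation. Monocytes carry the genome with its major immediate early promoter in repressive chromatin, and maturation into macrophages in the lung changes the chromatin and transcription factors enough to relieve that repression. A low signal fits expression in a small fraction of cells. This supports initiation of reactivation without demonstrating production of infectious virus, and paired blood monocytes would test the contrast directly in the same donors.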